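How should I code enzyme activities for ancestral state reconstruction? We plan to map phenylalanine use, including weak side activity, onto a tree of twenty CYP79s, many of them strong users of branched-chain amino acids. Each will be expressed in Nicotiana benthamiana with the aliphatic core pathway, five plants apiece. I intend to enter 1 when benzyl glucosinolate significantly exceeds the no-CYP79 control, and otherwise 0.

Best answer: Look at what earns a zero: resembling a control whose metabolism differs from the sample's. A baseline made by cells can fall when you give those cells new work, leaving room for a real signal to hide at the old level.

The leaf's benzyl background is near 1 nmol/g, and a strong branched-chain CYP79 can abolish it. Competition may be why, though that is untested and observations are sparse. An enzyme supplying a similar amount itself would get your 0, so the tree could show losses that never occurred, or make an old side activity look newly evolved.

Keep 1 for a significant excess, but code a signal equal to the control as unknown, because it could be all host or all enzyme. Include CYP79D2 as an active control that doesn't use phenylalanine, matching downstream genes and every strain's dose, and publish raw amounts next to both controls with detection limits. If it removes the background, similarly active candidates that retain benzyl product merit a microsomal oxime assay with phenylalanine alone. Your characters also depend on the partner pathway, so run the aromatic set before entering any zeros.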